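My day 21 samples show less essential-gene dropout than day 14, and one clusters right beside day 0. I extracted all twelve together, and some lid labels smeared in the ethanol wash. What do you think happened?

My best bet is a sample swap, with a day 0 tube labeled as day 21. Essential-gene dropout should deepen or plateau, and a real day 21 culture would hardly return to its starting composition. That one sample could weaken the whole day 21 average. If the others are also weak individually, days 14 and 21 may have been exchanged too.

The next possibility is contamination with day 0 DNA or library plasmid, which refills depleted guides. Outgrowth of cells that escaped editing or knockdown can also soften dropout, but would rarely put a sample beside day 0.

I would check in this order:

1. Compare the sample sheet with your index records, since an error there only needs a corrected analysis.
2. Calculate the median essential-guide log fold change for each of the twelve samples, against plasmid counts if available. A supposed day 0 sample with strong dropout would all but confirm a reciprocal swap.
3. Plot guide counts for the odd sample against day 0 and day 14. A swap should look like a day 0 replicate. Partial contamination lifts the most depleted guides to a similar fraction of their starting abundance. Escape should appear gradually and usually across replicates.
4. Re-extract from spare pellets if you have them, as this is the decisive test. Otherwise, repeat the PCR from the genomic DNA with fresh reagents and a water control. That fixes errors introduced during PCR, but a swap or contamination during extraction will persist.

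Relabel only when independent evidence, such as tube positions or a fresh extraction, supports it. Otherwise, exclude the ambiguous samples, record why, and check whether your hits hold with and without them. If day 21 cannot be rescued, day 14 is usually enough for essential genes, provided those samples and your baseline check out.

Next time, use ethanol-resistant labels on both lid and side, and extract day 0 separately.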